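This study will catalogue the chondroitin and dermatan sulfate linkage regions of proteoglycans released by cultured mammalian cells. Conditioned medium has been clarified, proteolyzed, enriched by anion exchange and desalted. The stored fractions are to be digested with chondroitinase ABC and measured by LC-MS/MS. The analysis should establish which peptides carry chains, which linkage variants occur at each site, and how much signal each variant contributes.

A catalogue built from an immediate digest and a hexasaccharide search could omit most of the linkage signal. Anion exchange co-enriches nucleic acids, which can inhibit chondroitinase ABC so strongly that octasaccharides predominate after a full night. We will therefore remove nucleic acids first and also look for longer products.

1. Fractions will receive benzonase for two hours at 37 °C in 50 mM Tris-HCl (pH 8.0), 2 mM MgCl2 and 1 mM CaCl2. Matched aliquots will be processed without nuclease.
2. Should a pilot digest contain abundant nonsulfated oligosaccharides, we will match their fragmentation against hyaluronan and chondroitin standards. Confirmed hyaluronan will be reduced with Streptomyces hyaluronidase, using 300 mU per 20 µg of glycosaminoglycan every hour for four hours, followed by overnight incubation. This step is secondary, since competition from hyaluronan is less certain.
3. The cleanup enzymes will be heat-inactivated and their products removed by ultrafiltration. Chondroitinase ABC will be added afterward.
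4. Serine modifications will follow 993.2809 + 379.1115n + 79.9568s Da, where n is zero to four extra disaccharides and s is the sulfate count. Octasaccharides bearing zero to three sulfates thus add 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da. Sialic acid (291.0954 Da) will be allowed, and only verified spectra will justify shortening the list.
5. For both members of each pair, intensities will be summed by remnant size over all charge states, adducts and sulfate losses. Hexasaccharides should form the large majority in well-cleaned material.
6. We will extract m/z 458.06 in negative mode, distinguishing singly charged monosulfated disaccharides from doubly charged disulfated tetrasaccharides by isotope spacing. Digestion will count as nearly complete when tetrasaccharides are under about 1% of released products and nothing longer appears.

The generality of the inhibition is not well established, and its extent probably varies with nucleic acid load and enzyme dose. Long remnants will receive no biological interpretation until these checks exclude it.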